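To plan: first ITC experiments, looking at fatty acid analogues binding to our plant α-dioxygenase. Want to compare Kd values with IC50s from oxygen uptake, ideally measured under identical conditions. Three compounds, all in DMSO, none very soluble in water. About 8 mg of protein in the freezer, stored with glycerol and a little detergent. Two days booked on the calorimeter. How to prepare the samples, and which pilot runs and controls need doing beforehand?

I'll settle solubility first, since it decides the titration direction.

1. Dialyse the protein into one buffer for both assays, say 50 mM Tris-HCl, pH 7.5 at 25 °C, 150 mM NaCl and minimal detergent, since micelles sequester ligands. Avoid HEPES, MOPS, PIPES and phosphate, which inhibit some α-dioxygenases, unless your enzyme's rate matches that in Tris at the same pH. Save the dialysate for dilutions.
2. Check compound solubility and protein stability at 2% DMSO and 25 °C.
3. Test each analogue alone for oxygen uptake, because turnover would swamp binding heat.
4. Spin samples, match DMSO and pH exactly (Tris has a large ionisation heat), and pilot 200 µM ligand into 20 µM protein (roughly 0.5 mg per small-cell run).
5. Run buffer into buffer and each ligand into buffer.

If solubility fails, I'll titrate protein into 10 µM ligand, and if heats are tiny, change temperature. Day two is for replicates. For competitive inhibitors, I'll convert IC50 to Ki before comparing with Kd.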